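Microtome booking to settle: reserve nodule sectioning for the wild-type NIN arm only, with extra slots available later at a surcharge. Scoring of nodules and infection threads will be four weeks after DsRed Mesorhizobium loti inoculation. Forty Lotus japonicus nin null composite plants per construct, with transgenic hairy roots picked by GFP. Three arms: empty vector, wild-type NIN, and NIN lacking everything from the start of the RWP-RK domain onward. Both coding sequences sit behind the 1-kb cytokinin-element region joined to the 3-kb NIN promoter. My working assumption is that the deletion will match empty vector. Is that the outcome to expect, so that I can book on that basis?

The deletion transcript starts from the same regulatory sequence as the wild-type one, so both should appear in the same cells. The cytokinin-element region is there to support expression in the inner root, where nodules begin, and the proximal promoter serves the epidermal response. If that combination rescues incompletely, the wild-type arm will yield fewer nodules, but that would give the deletion no advantage over empty vector.

Once translated, the truncated protein keeps the amino-terminal portion and loses both the RWP-RK DNA-binding domain and the PB1 interaction domain beyond it. It might be degraded, remain in the cytoplasm or reach the nucleus. In none of those places does it have its normal means of recognizing the promoters needed for infection threads and cortical divisions. Could a partner carry it to DNA? The obvious candidates are the related NIN-like proteins, but the usual route to pairing with them is through PB1, which is gone. Some other contact is conceivable, though I have no reason to expect it to rebuild a nodule programme. The fragment might instead soak up a cofactor, but in a null background there is no nodulation left to suppress, and no resident NIN for it to assist.

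Then I consider what gets scored. Composite plants carry untransformed roots, but these are nin null and GFP selection excludes them anyway. Hairy roots can have irregular swellings, and nin mutants can curl their root hairs excessively, so either might look like a weak rescue. The empty-vector arm shows that background, while DsRed distinguishes bacteria on the surface from a real thread or colonized nodule. Four weeks and forty plants per construct should make any substantial rescue evident.

Even unexpected infection threads would be scored on whole roots, without a microtome. Only unexpected nodule-like structures would create a need for more sectioning, and later slots cover that at the cost of a surcharge.

I would expect the deletion to match empty vector, with no infection threads or nodules. Book sectioning for the wild-type arm only.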